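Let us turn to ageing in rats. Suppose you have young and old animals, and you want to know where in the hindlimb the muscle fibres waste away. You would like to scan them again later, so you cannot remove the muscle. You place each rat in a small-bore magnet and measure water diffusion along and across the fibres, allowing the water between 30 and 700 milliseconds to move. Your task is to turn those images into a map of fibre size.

These data arise because water wandering across a fibre meets more membranes the longer you wait. Radial diffusivity therefore falls with time, while axial diffusivity changes much less. The random permeable barrier model describes that fall using a free diffusivity D0, a membrane time scale τ and a membrane density ζ. From them you get diameter, 2√(D0·τ)/ζ, and permeability, √(D0/(4τ)).

Now, quite different pairs of τ and ζ draw almost the same curve, so single voxels fit badly. You will be tempted to pin D0 to the axial value. If you remember one thing today, remember that this probably pins it too high. The model then has too large a drop to explain, so it packs in membranes and shortens τ. Your rats acquire thin, leaky fibres through arithmetic alone.

Instead, let the radial data tell you D0. For each rat, average them over a large muscle region at every diffusion time, and leave all three parameters free. Divide the resulting D0 by mean axial diffusivity above 50 milliseconds. Take the cohort's ratio, multiply by each rat's axial mean, and fix D0 there. Then confine τ to a window around the regional estimates. That window cannot substitute for calibration, since most of the diameter bias survives it.

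For healthy human legs, think of a ratio near 0.9 and a window of 350–750 milliseconds. Those figures rest on a single scanner without histology, so work out both afresh for young and old rats.

Next, generate 100 random dictionaries of 1,000 curves, with ζ spanning 0.1 to 3 and independent noise resembling your measurements. Find each voxel's best match in every dictionary and take the median.

Finally, challenge the result. Move D0 ten percent each way. When τ collects at the bottom of its window, suspect an overestimated D0, and at the top, an underestimated one. Check against your regional fits and against random parameter draws, because even random numbers look like muscle here. Compare ages by diameter, and draw no biology from permeability, which you largely chose yourself when you set D0 and the window.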